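In hydroxypropyl methylcellulose (HPMC) films carrying amorphous nanoparticles of a poorly soluble drug, raising the loading can reduce the absolute mass released in a dissolution test. A fivefold increase can cut that mass by more than half, so even assuming that it stays constant can overestimate release. Entrapment, weight and thickness checks miss the failure, and matrices that look alike at low loading can differ sharply at high loading.

The cause is not established. The drug may dissolve faster than it escapes the gel and precipitate inside. Alternatively, it may leave the film, precipitate in a saturated medium and be filtered out before assay. In general, supersaturated drug can precipitate and crowded particles can aggregate, so loading more of a poorly soluble drug does not guarantee as much release.

The collapse occurs in simulated saliva with curcumin–chitosan nanoparticles in 26 kDa HPMC at a nominal curcumin loading of 5 mg/cm². For these particles, replace 5% w/v HPMC with 15% w/v hydroxypropyl starch, pregelatinized at 80 °C, with 5% w/w glycerol. Cast at a liquid height of 4 mm and dry at 60 °C for 3 hours. Four-hour release rises from a few percent to most of the dose, with similar entrapment. The film is thicker, narrowly misses the content uniformity limit and shows some crystallization in accelerated storage. Unmodified pregelatinized starch also avoids the collapse but plateaus lower. Faster disintegration may explain the advantage of starch, but polymer chemistry and content also differ, so do not choose a matrix by disintegration time alone.

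Give minor adjustments to this HPMC film low priority. Replacing glycerol with 5% w/w propylene glycol does not restore release. Polyvinyl alcohol or alginate at one-tenth of the HPMC mass improves the profile at low loading, but fails at high loading and reduces entrapment.

Another drug or HPMC grade may behave differently, so do not reject HPMC in advance. By default, measure release at the intended loading beside a low-loading control, and compare mass as well as percentage.

If release collapses in a different formulation, check before reformulating. Repeat both loadings under verified sink conditions, assaying filtered medium, unfiltered medium and the extracted spent film. If the collapse disappears, or the missing drug is in the medium as solids, fix the assay. Drug remaining in the film points to the formulation.

Ordinary extrapolation is reasonable for a freely soluble drug that stays below saturation in both gel and medium and is too dilute to alter the matrix. Low-loading tests suffice when that is the product's actual loading. Otherwise, decide at the target loading: keep the matrix if release is adequate, and if the drug stays in the film, try hydroxypropyl starch first.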